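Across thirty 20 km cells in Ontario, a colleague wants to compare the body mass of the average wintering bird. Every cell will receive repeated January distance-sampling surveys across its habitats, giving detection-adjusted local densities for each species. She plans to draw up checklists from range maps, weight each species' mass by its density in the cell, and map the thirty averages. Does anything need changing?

The weighting is sound. There would be reason to hesitate if the weights were rough stand-ins for local numbers, such as continental population divided by range area, survey-wide mean counts or predictions from climate. For most midwinter trait averages, range maps with equal species weights beat any one of those.

Here, however, every mapped cell will have its own measured densities. These are the kind of data against which range-based maps are judged, and nothing is being extended to unsurveyed cells. Treating species equally would discard that information and let a rare swan count as much as a common chickadee.

For each cell, she should multiply each species' density by its body mass, add the products and divide by total density. She should leave the densities unrounded, include any species detected outside its mapped range, and carry the uncertainty in the densities through to the averages so that small differences are not overread.

Approve the plan and calculate the density-weighted means as proposed.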